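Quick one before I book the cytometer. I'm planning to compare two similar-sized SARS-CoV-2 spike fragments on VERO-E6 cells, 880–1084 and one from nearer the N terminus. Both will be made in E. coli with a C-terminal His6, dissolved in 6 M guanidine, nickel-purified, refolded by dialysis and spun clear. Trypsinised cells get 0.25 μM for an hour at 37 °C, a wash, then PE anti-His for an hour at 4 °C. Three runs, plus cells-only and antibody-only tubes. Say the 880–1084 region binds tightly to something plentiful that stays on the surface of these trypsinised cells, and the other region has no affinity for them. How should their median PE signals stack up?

A freshly trypsinised cell spends its hour at 37 °C rounded up, recycling membrane and taking in fluid. Any fragment carried inside would be invisible to antibody added later. To erase the difference, however, uptake would have to remove nearly all the bound protein, whereas this target is plentiful and stays on the surface, with 0.25 μM fragment available to keep it occupied. After the wash, tight binding and the cold limit both dissociation and uptake during staining.

Each fragment, meanwhile, passes from guanidine through dialysis into a warm cell suspension, without its glycans or neighbouring spike domains. Spinning removes precipitate but leaves small oligomers, and 880–1084 contains helical sequence prone to self-association. That could change the number of accessible tags per binding site, while aggregates of the comparison fragment could add some stickiness. Overturning the ranking would require almost complete masking of a terminal tag or heavy deposition of the comparison protein. Neither is likely with clarified protein at only about 6 µg/mL, followed by a wash. A fragment with no affinity should simply leave with the supernatant.

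The 880–1084 tubes should therefore give clearly the highest median PE signal, with most of the population shifted. The more N-terminal fragment should sit at or just above antibody-only, which should be at or just above cells-only. The size of the gap will depend on target number and tag accessibility, so it is not itself a measure of affinity.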